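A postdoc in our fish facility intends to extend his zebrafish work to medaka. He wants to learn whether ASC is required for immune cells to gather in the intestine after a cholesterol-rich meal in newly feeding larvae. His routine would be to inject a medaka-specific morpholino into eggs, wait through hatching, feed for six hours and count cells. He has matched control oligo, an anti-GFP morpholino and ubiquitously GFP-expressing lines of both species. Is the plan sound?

The weak point is the long wait between injection and feeding. In zebrafish, injected oligo is wearing off after about 5 days post fertilization (dpf), and medaka usually take longer than that just to hatch. A normal response could simply mean that ASC was back.

Zebrafish offer a simple alternative. At 6 dpf, ordinary morpholino added to the water partially knocks down genes in the gut, despite its poor ability to cross membranes. With an ASC oligo, that is enough to prevent myeloid accumulation after a high-cholesterol meal. The likely way in is pinocytosis by mid-intestinal cells that engulf gut contents. These effects are known in zebrafish, so in medaka he should treat soaking as a trial and test delivery first.

1. Take GFP-expressing medaka siblings at the feeding stage he wants to study. Set up 6 dpf GFP zebrafish alongside them as a reference.
2. Soak each species for 48 hours in 20 µM anti-GFP or control morpholino. Use untagged oligos, since fluorescein would add to the green signal.
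3. Compare intestinal fluorescence blind. Dimming relative to the control shows that active oligo gets in, and he should expect it to be partial.
4. If the medaka gut dims, immerse fresh larvae in 20 µM ASC oligo for 24 hours, with siblings in the matched control. Borrow these conditions as a starting point, and lengthen the soak if the protein is stable, because existing protein has to decay.
5. Keep the oligos in the water for the six-hour meal, then count cells in both groups.

A loss of accumulation specific to the ASC oligo would support a requirement. Unchanged counts would not exclude one, as residual ASC might be enough.

I recommend that he begin with the two-day GFP test and commit to the feeding experiment if the medaka intestines dim.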